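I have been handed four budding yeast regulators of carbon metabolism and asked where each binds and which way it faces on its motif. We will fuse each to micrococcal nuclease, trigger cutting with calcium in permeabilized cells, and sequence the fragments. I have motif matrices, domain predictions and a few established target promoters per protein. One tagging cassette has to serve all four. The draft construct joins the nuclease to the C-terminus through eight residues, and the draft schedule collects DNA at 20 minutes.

A quick run of that draft could label a real binder as inactive and count incidental cuts as sites. The nuclease has to reach DNA from wherever the protein ends. If a folded domain holds that end away, eight residues may give no cleavage. If the end is a long flexible tail, trimming the linker probably sharpens nothing. So I need to settle the construct first.

1. I will use about 33 mostly hydrophilic residues: eight from the vector, then 3×FLAG and a few joining residues. The epitope provides most of the length, so it must lie between factor and nuclease.
2. For direction, I will tag whichever terminus is held nearest the DNA. Where a tail or another domain intervenes, I should be ready for two-sided cuts and consider the opposite end.
3. Any short version gets tested beside the long one, protein by protein. An expressed fusion that fails to cut gets a longer linker before I doubt its binding.
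4. I will call sites about 30 seconds after calcium addition and read orientation at strong motif matches (p < 0.001), since weak ones can lack asymmetry.
5. I will align sites by motif strand and average fragment ends per base across 100 bp. Counts get multiplied by genome size divided by mapped fragments, and I subtract a free nuclear nuclease control scaled identically.
6. I want known sites enriched over random regions, roughly tenfold or more, before comparing flanks. One-sided cuts indicate orientation, while symmetry leaves it open. Cuts inside a bipartite motif may mark its exposed spacer.
7. The 20-minute sample is optional, and its poor-motif peaks need independent validation. They might be stray cuts near real sites, which the control would not exclude. I will put random sites through the same motif search and alignment, then compare DNA shape and distance to strong sites.

The evidence for this design is thin, and it does not separate linker length from composition. I will treat 33 as a starting value and check each fusion at its known promoters.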